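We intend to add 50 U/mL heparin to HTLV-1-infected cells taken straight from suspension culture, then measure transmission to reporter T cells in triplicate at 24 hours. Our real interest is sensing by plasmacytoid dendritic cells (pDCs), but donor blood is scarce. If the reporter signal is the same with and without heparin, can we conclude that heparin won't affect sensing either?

You would be using one outcome to declare a competitor inert, in a system where the virus travels inside a cell-surface matrix.

There, failing to compete is different from doing nothing. Enclosed particles are probably screened from the competitor, yet an extended, highly charged molecule can still cling to the outside and may draw another cell against it. A response that depends on contact could then change while infection stays level.

Your reporter cells would register the failed competition, but say nothing about how well pDCs adhere. You would record "no effect" and miss an enhancement.

Indeed, with intact HTLV-1-infected cells, this heparin dose leaves transmission without detectable change while increasing pDC pairing and interferon. The data are few, so trust the direction more than any size, and spend some pDCs on measuring it. Use about 20,000 of each cell type per well, with and without heparin from the same donor. Count conjugates at 4–5 hours, and assay interferon in parallel wells at 20–24 hours. Include a soluble TLR7 agonist in both conditions to detect altered responsiveness, then report contacts, sensing and transmission as three findings.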